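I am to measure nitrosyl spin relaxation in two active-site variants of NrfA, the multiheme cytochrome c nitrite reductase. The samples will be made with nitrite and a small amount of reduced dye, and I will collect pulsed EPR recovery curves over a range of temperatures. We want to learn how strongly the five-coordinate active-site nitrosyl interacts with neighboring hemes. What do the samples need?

A recovery curve comes from the nitrosyl spins present at freezing, whose relaxation can be hastened by nearby paramagnetic hemes. Sites without NO contribute no nitrosyl echo, and I need a strong echo to separate relaxation components.

The obvious preparation is to reduce for 30 minutes and freeze. In one such variant, and possibly others, that throws away at least half the signal. Its five-coordinate nitrosyl has a formation half-time of around 30 minutes even with excess weak reductant. An NO donor followed by another hour gives two to three times the signal and roughly full occupancy. For me, that could mean four to nine times less averaging.

Changing reductant is unattractive. Excess hexaammineruthenium(II) converts dilute enzyme fully, but its oxidized form overlaps the enzyme's EPR signal. Reduced methyl viologen can carry the reaction through to ammonium.

My steps will be these:

1. I'll combine 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate anaerobically at pH 7 and incubate for 30 minutes.
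2. I'll add the donor DEANO to 1.8 mM, which is 30 equivalents.
3. I'll keep the mixture anaerobic for a further 60 minutes, then freeze it in the EPR tube.
4. I'll record a continuous-wave spectrum at 100 K, checking that the power is nonsaturating.
5. I'll compare its double integral with 100 and 200 µM Cu-EDTA standards and divide the spin concentration by the active-site concentration for approximate occupancy.
6. I'll check the ferric heme signals at low temperature, since the neighbors' oxidation states matter to my interpretation, and then collect the recovery curves.

The treatment may shrink the minor six-coordinate share, so I'll inspect each spectrum and choose a field dominated by the five-coordinate form. Both variants will get DEANO and the full 90 minutes, and I'll count their spins before starting the temperature series.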